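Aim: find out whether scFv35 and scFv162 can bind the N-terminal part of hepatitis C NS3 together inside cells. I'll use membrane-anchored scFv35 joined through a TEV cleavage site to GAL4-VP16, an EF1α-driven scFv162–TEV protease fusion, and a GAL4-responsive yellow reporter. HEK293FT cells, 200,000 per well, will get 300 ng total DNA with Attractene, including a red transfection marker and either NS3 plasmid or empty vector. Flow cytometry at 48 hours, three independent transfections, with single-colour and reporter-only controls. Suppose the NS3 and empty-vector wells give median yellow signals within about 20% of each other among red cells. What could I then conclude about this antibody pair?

Suppose you concluded that these antibodies cannot bind together, and were wrong. Your single-colour controls would have confirmed compensation, and your reporter-only wells would have shown a quiet promoter. Neither tests whether the anchored GAL4-VP16 stays uncut until NS3 recruits the protease, and the whole comparison depends on that.

Your TEV protease is fully active whether or not scFv162 has bound anything. EF1α drives strong expression in HEK293FT cells, so abundant enzyme will meet the cleavage site by chance for much of the 48 hours. Each cut is irreversible and releases a potent activator, while the stable yellow protein accumulates. To hide recruitment, this background need only release enough GAL4-VP16 to bring the reporter near its ceiling. That is quite likely in this design, so I would expect both the NS3 and empty-vector wells to be bright, well above reporter-only.

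Alternatively, an scFv might fold poorly in the reducing cytosol, or the assembled complex might hold the protease away from its site. Those explanations, along with poor expression, would move up the list if both conditions were dim. If both are bright, the background prevents you from judging them.

You could therefore conclude only that this sensor configuration does not distinguish NS3 from its absence. The pair may bind together perfectly well, with NS3-independent cleavage most likely masking the result. Compare the anchored construct plus reporter with and without scFv162–TEV, all without NS3, to separate protease background from leakage of the anchored activator. Then lower the protease substantially, using a weak or inducible promoter or a plasmid titration over roughly a hundredfold range, and repeat the comparison with NS3 expression confirmed. An NS3-dependent rise at low protease, lost when an irrelevant scFv replaces scFv162, would support simultaneous binding.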